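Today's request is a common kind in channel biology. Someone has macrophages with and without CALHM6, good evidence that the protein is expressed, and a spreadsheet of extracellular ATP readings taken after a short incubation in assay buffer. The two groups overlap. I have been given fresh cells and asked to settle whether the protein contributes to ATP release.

Overlapping readings like these tend to arise when someone adapts a CALHM1 protocol, strips out calcium and samples minutes later. CALHM6 stays silent in that test despite high expression, probably because it is intracellular until called to the surface.

A fair test gives the cells a stimulus, time and protection for the ATP they release. I will stimulate resting cultures with 50 µg/ml poly(I:C) and 100 ng/ml LPS in medium with normal calcium. The time will be three hours at 37°C without exchanging any liquid. Protection comes from 1 mM ARL 67156, present from the outset, including in unstimulated wells. Both genotypes need equal density, about 150,000 cells per well in 48-well format.

I will quantify supernatant ATP by luciferase with matched nanomolar standards, then take the stimulation-induced change in wild type less that in knockout. Because the supporting evidence is modest, I will repeat the measurement on independent cultures, checking LDH and the survival of added ATP. Even a clear difference will not tell me what opens the channel.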